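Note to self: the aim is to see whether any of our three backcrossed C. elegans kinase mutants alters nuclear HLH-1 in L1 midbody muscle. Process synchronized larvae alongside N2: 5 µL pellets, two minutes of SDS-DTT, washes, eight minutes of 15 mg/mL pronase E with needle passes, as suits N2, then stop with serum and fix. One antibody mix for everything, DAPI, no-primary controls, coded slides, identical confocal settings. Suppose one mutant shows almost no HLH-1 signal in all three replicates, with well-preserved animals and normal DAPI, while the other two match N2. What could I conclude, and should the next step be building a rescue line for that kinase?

A shared antibody mix, coded slides and fixed confocal settings make reagent variation and observer bias unlikely explanations. Three replicates argue against a handling accident, and backcrossing reduces the chance of an unrelated mutation. Synchronization limits age differences, although it does not guarantee identical development.

Identical treatment, however, does not ensure identical antibody access. SDS-DTT and pronase open the cuticle, and their timing was chosen for N2. A kinase mutation that changes cuticle composition or cross-linking could leave larvae largely sealed after the same exposure. Their muscle nuclei would then be dark even with normal HLH-1, and they would be dark in every replicate.

The reassuring observations do not exclude this. Good preservation argues against overdigestion but is just what underdigestion would produce. DAPI is small and can enter fixed animals that exclude immunoglobulins. No-primary controls measure background, and the other two mutants show only that the protocol works on their own cuticles. A rescue line would also leave the ambiguity intact, because restoring the kinase would restore the signal whether it acted on HLH-1 or on permeability.

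The supposed result would therefore establish a reproducible loss of staining in that strain, with reduced nuclear HLH-1 as one possible cause. Separating the causes requires evidence that an antibody can reach those same nuclei. Repeat the preparation on the mutant and N2 with a co-stain for a general nuclear antigen, such as a core histone, using a whole IgG from a different host species, and score midbody muscle nuclei identified by position.

If the control stains comparably in both strains while HLH-1 remains absent, the loss is probably real and the rescue line is worth building. If the control is also weak, adjust digestion for the mutant or use freeze-cracking on both strains until the control staining matches, then reassess HLH-1. The co-stain takes days and should come first, with the rescue construct held until HLH-1 is shown to be missing from accessible nuclei.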